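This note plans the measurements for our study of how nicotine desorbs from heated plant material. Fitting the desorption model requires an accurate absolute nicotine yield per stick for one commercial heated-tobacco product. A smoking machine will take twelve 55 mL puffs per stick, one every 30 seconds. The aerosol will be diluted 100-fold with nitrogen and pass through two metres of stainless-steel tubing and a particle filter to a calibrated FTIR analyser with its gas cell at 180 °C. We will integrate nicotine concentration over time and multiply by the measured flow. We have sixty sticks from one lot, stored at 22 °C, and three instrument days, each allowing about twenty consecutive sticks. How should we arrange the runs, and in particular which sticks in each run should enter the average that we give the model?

The tempting arrangement is to let the first few sticks condition the line, then average the plateau. But would a plateau mean that all the nicotine was arriving?

Only the gas cell is described as heated. Nicotine is semi-volatile, so cooler steel could take it up early and release it later. If the walls simply equilibrated, late sticks would be right. However, a cool filter could keep removing nicotine-bearing droplets, and accumulating glycerol could keep absorbing vapour. Losing a steady fraction would give us an equally convincing plateau on all three days.

Dilution favours evaporation, but it also cools the aerosol, so we cannot assume complete transfer. Calibrating the FTIR says nothing about upstream losses. One lot stored at one temperature makes a systematic trend in the sticks unlikely, although residue or retained heat in the holder could cause one.

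No choice of sticks can therefore guarantee an absolute yield. We need to prevent the loss, which could also masquerade as slow desorption, and compare against a measurement that bypasses the line.

We should heat the nitrogen, diluter, tubing and a suitably rated filter to about 180 °C. Each day, we run fifteen sticks through the FTIR, cleaning and recharging the holder consistently and integrating each signal until it returns to baseline. Our one check is to intersperse five more sticks, collected directly at the mouthpiece on a pad with a backup trap, for chromatographic nicotine assay.

We then average all forty-five FTIR sticks, including each day's first, provided they agree with the direct collections. If they fall short or drift on their own, the model gets the mean of the fifteen direct yields instead. We can be fairly confident that heating will remove most of any initial rise, but less sure of complete recovery until that comparison is made.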